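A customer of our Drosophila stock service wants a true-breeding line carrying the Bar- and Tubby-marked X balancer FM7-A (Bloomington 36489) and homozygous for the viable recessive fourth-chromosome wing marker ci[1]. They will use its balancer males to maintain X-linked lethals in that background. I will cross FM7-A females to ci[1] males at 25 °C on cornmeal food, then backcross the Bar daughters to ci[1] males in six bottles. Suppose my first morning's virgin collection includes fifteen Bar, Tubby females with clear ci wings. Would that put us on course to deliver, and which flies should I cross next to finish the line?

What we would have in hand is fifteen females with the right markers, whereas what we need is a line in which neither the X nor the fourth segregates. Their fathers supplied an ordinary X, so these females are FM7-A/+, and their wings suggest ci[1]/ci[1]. In counting them as progress, we are assuming that the balancer is one self-contained chromosome, so that its stock's fourths can be swapped freely. That is normally safe, and reasoning from the listed genotype gives no warning of an exception. We rely on a small body of experimental evidence for the finding that FM7-A is a translocation, whose X tip and ribosomal DNA ride on an unmarked fourth chromosome.

Given that, the consequences follow. Two ci[1] fourths leave no place for the one bearing those essential genes. Our females survive because their fathers' X supplies them, whereas a brother has no other source of the X tip and dies. Further backcrossing cannot change this. We could see it cheaply by sorting the Bar sons in these bottles, where essentially all should have normal wing veins.

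We would not be on course, because the males the customer needs are the class we should expect to lose. With their agreement, we should restart by crossing females of another X balancer to ci[1] males, and make sure balancer sons with ci wings emerge from that backcross before expanding.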